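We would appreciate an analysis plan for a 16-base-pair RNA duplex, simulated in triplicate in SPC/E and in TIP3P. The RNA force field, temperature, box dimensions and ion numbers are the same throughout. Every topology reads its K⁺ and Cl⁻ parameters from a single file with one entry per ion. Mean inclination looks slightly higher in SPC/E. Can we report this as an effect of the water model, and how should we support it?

A hasty report could mistake frayed ends or slow fluctuations for a real shift, so the main job is to establish that the difference exceeds noise.

Attribution becomes a problem when each water comes with its own ion parameters. The K⁺ paired with SPC/E then binds RNA more and can account for much of the extra inclination, which calls for swapping ion sets. Your topologies all read the same ion entries, however. Water is the only model you changed, so the direct comparison is valid and there is nothing to swap.

1. Plot inclination against time for each run, and discard the initial period of drift.
2. Exclude the two terminal base pairs at each end and average over the central twelve. Avoid end-to-end distance as a measure of compaction, because fraying distorts it.
3. Calculate one mean per replicate. Successive frames are correlated and should not be treated as independent observations.
4. Subtract the TIP3P average from the SPC/E average. The standard error is √(s₁²/3 + s₂²/3), where s₁ and s₂ are the standard deviations of the replicate means. Use Welch's t interval, since you have only three runs per group.
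5. If the interval includes zero, report the difference as unresolved or sample further. Otherwise, report a water-model effect with its uncertainty.
6. To describe that effect, compare groove hydration, water bridges and cation contacts. Any change in ion binding here is itself a consequence of changing the water. Present a correlation between bridges and inclination as a possible mechanism, since it does not prove one.

State the RNA force field and the shared ion set in the paper, because your conclusion applies to that combination. The comparison shows whether the water model changes this helix. Deciding which water gives the more realistic helix would require experimental data.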